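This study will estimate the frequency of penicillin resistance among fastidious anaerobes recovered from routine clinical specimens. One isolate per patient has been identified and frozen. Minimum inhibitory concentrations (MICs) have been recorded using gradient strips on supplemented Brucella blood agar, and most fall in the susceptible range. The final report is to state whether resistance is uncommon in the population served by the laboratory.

The primary estimate will rest on agar dilution, because strips can read penicillin MICs too low in these organisms, and confidence intervals do not cover that bias. Perhaps half of resistance could be missed, but the evidence is too thin to supply a correction factor.

We will retest all strip-susceptible isolates, or a random sample, together with the strip-resistant ones. Confirming only resistant results could not uncover missed cases.

Plates will contain doubling penicillin dilutions spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K. Spots of about 100,000 colony-forming units, including reference strains, will be read after 48 hours anaerobically. Both methods will use the same breakpoint.

Our targets are at least 90% agreement within one dilution, at least 90% category agreement, and at most 3% very major errors, calculated as false-susceptible results divided by reference-resistant isolates.

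If we sample, prevalence will be p + (1 − q₀)q with q₀ equal to p, that is, p + (1 − p)q. Here p is the confirmed strip-resistant fraction, and q is the fraction of retested strip-susceptible isolates proving resistant. Any unconfirmed rate will be labeled a probable underestimate.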